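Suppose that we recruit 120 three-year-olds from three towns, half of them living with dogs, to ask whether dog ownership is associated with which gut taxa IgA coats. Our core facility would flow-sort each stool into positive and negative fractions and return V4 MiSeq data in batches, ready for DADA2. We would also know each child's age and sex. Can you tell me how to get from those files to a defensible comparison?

The customary route is to rarefy both fractions equally and assume that the resulting IgA Index profiles are comparable. Yet those profiles still vary with how lopsided the original read counts were, for reasons that remain unknown.

Therefore, first store rel_depth = log2(positive-fraction reads / negative-fraction reads). Graph it against ownership and batch, and declare the comparison confounded if owners and non-owners scarcely overlap.

After subsampling to 5,000 reads, add 0.0000001 to each relative abundance and score each taxon as −(log pos − log neg) / (log pos + log neg), where pos and neg refer to the two fractions. Keep only taxa found in more than 25% of samples in every batch. Assess rel_depth and batch with Euclidean-distance PERMANOVA.

Regress each taxon's score on ownership, rel_depth, batch, town, age and sex. Apply false discovery rate control, bootstrap the hits, and verify their signs across batches.

Adjusting is reasonable, though not shown to bring estimates closer to the truth, and it may remove real biology. Give readers the ownership estimates both including and excluding rel_depth.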